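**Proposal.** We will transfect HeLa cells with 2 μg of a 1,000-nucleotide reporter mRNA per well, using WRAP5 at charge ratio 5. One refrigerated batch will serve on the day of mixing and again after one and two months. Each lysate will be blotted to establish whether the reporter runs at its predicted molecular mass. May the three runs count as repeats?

**Review.** These runs use a mixture at three ages, and components that remain together can keep rearranging. At this dose, fresh WRAP5 particles damage membranes, whereas those stored for 30–90 days at 4 °C tend to be far milder and still express well. Your first culture may therefore look the worst, and a comparison of toxicity or protein yield would be confounded.

However, you are asking only where a band runs. The transcript encodes the same protein whichever particle delivers it, and losing some cells would weaken the band without moving it. Count all three runs as repeats. Keep the single batch and your schedule, and read each band against a size ladder, with untransfected lysate alongside.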